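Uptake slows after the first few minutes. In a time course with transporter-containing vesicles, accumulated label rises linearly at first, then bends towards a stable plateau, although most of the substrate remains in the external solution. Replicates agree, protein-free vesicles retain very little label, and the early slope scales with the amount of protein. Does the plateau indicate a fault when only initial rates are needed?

No, a plateau is what you should expect. The vesicles enclose a tiny fraction of the assay volume, so internal substrate can build up until efflux balances influx while most of the label remains outside. Any imposed gradient may also run down, and an exchanger levels off as the label equilibrates. Your agreeing replicates, low background and early slope proportional to protein all indicate a sound assay.

For initial rates, take four or five points within the straight portion, ideally below about a quarter to a third of the plateau. Subtract the matching protein-free values, fit a line without forcing it through zero, and convert the slope using the specific activity and the amount of protein. Once that window is established, a single time point inside it is fine for routine comparisons.

If you go on to measure Km and Vmax, confirm linearity at the lowest and highest substrate concentrations, since the window can shift. The same applies to a faster mutant or a warmer assay. Should the curve bend too soon to sample comfortably, lower the temperature for the whole series.

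Compare conditions by their early slopes, because plateau height depends largely on vesicle volume and driving force. Including one reference condition with each batch will also let you allow for differences between reconstitutions.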